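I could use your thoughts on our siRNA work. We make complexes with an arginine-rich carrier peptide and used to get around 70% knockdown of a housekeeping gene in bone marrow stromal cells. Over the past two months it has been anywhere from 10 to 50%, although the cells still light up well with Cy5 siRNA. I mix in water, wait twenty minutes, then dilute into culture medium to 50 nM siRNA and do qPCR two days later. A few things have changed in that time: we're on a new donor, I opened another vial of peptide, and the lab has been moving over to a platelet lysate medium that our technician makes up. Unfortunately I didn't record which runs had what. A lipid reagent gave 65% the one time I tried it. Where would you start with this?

I'd start by asking your technician whether the platelet lysate medium contains heparin. It is commonly added at about 2 U/mL to prevent gelling, and it can both strip siRNA from arginine-rich peptides and compete for cell binding. Bright cells don't exclude this, since Cy5 also reports siRNA stuck on the surface or in endosomes. The lipid result suggests your siRNA and qPCR are sound.

Run one plate with a single donor and one batch of complexes, comparing the old medium, old medium plus matching heparin, and lysate medium. Include non-targeting siRNA and the lipid control in each. If heparin alone reproduces the loss, wash the cells and transfect for four hours in Opti-MEM, then use the old medium overnight. If only lysate inhibits, its proteins are the likely cause, and the same workaround applies.

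The peptide vial is my second suspect, because differences in net content or degradation shift the charge ratio. Compare any remaining old stock, or try half, usual and double the peptide, checking binding on an agarose gel. A lane of complexes incubated in lysate medium may also reveal released siRNA.

If both check out, compare donors at matched passage and confluence, with lipid as your fallback. The technician's medium preparation dates may help you reconstruct which runs had what.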